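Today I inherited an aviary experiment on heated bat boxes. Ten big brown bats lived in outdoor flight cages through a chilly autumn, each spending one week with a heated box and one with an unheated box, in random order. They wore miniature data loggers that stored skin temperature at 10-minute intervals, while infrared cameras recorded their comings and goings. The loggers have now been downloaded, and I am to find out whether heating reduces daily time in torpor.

A logger on the skin has the same weakness as a radio tag. With video available, it is tempting to define normal from the moment before each exit, but a bat can leave without its skin ever registering warm. Its most frequent value may simply reflect days of torpor. Baselines taken either way could sink during the unheated week, hiding torpor there and making the heaters look ineffective. I would need consistent warm plateaus before exits to go that route.

Instead, each animal gets one boundary for both treatments. After calibration and removal of bad readings, I will merge its full fortnight, find the 80th percentile, and go down 3°C. That way, warm periods supply the reference even for days that had none.

The crucial question is whether that percentile describes a warm bat. It can only do so if warm readings exceed roughly one in five. I will overlay percentile and boundary on all ten records and compare boundaries across animals and treatment orders. A boundary in the twenties, or a prolonged cold spell classed as normal, tells me it went wrong. I should also check that the heaters were not warming the sensors directly.

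Scoring is then mechanical. At least two adjacent readings under the boundary constitute torpor. The cameras define each day, from last entry to next exit, with midnight to midnight for bats that remain inside overnight. More than 60 missing minutes disqualifies a day. For the others, I sum the bouts and save the lowest temperature, which no boundary can influence.

I will retain problem animals with their totals flagged as lower limits, though no percentile can fix an always-cold record. The heating effect should then be checked without them, at a higher percentile, at different margins, and against the daily lows. Neither these precautions nor the rule itself has been validated. Recording metabolic rate alongside skin temperature would let me test the boundary properly.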